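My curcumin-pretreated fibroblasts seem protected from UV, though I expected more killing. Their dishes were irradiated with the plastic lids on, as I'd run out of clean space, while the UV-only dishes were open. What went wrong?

The lids most likely shielded your curcumin dishes. Polystyrene blocks essentially all 254 nm UVC and cuts some UVB, though it passes most UVA. Since only the curcumin group was covered, this run can't separate a drug effect from a lower UV dose, and it needs repeating.

The quickest check is to put a UV meter suited to your lamp at dish height and read it with and without a lid. Then run vehicle and curcumin, each with no UV, UV with the lid off and UV with the lid on, in triplicate. If survival follows the lid regardless of treatment, you have your answer. When space is short, irradiate in small batches containing both groups.

Warm up the lamp, rinse the cells, and irradiate under the same thin layer of PBS in the same position, handling the unirradiated controls identically. Aim for a dose that kills 30 to 50%, so you can see a shift either way. For UVC, 5 to 40 J/m² is a reasonable pilot range, with cell counts and a death stain at 48 to 72 hours.

If curcumin still protects with the lids off, there are two explanations worth testing:

- Residual curcumin may be absorbing the light. Rinse twice before exposure, and include a group given curcumin only afterward, when it can't act as a filter.
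- The protection may be real, since low micromolar curcumin can induce antioxidant defenses. Try 1, 5, 10 and 20 µM with matched DMSO at 0.1% or less, normalizing each to its own unirradiated control.

Also check that your lamp matches the work that led you to expect more killing. Curcumin photosensitizes mainly with UVA or blue light, and it must still be in the cells, so for that effect use a pretreatment of an hour or two and irradiate straight after rinsing. Dilute it fresh and keep it in dim light, because it degrades quickly in culture medium.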